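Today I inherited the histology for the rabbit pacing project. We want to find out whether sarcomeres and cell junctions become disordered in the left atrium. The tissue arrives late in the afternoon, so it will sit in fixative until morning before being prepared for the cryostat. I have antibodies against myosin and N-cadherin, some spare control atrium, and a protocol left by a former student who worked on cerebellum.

What catches my eye is a brain protocol being applied to cardiac muscle. Its formula turns out to be 9% glyoxal with 8% acetic acid, which in mouse heart shrinks fibers and erases sarcomere staining. I could mistake that for remodeling. Merely lowering the acid is unsafe, since even 0.8% dulls N-cadherin badly. I will begin with 1.5 mL of 40% glyoxal in 18.5 mL PBS, giving 3%, without acid or ethanol. Rabbit is an extrapolation from sparse evidence, so I will check spare atrium against both short and overnight paraformaldehyde fixation.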